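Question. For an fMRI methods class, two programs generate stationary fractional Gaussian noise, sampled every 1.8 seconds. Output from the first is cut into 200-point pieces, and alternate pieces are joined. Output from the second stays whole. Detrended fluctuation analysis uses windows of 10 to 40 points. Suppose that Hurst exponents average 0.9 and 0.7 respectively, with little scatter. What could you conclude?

Model answer. A stitched series is being set against an unbroken one, so editing might explain the gap. That requires a signal whose measured scaling changes when it is cut. Task BOLD is such a signal: joining short, phase-locked pieces generally lifts its exponent towards that of segmented rest, possibly by disturbing the trial rhythm. Such values must be compared regionally with similarly processed data.

These signals, however, are stationary and fractal. They have no trial rhythm, every piece has the same statistics as its parent, and such signals tolerate stitching. Both are also fitted over the same windows, well below the piece length.

The ordinary reading therefore holds. Conclude that the first program produces more persistent noise, and report the difference of 0.2 with its confidence interval.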